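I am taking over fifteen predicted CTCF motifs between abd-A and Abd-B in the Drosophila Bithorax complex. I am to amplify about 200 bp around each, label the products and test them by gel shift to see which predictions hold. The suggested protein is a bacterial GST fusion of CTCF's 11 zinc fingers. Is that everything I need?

I need a different protein. The fingers on their own miss some sites in this complex that full-length CTCF binds at equal mass, so an empty lane would leave a prediction unsettled, even beside a good positive control.

I'll start with 0.2 μg of full-length GST-CTCF per reaction, checking that a known site shifts and that GST alone and an unrelated probe stay blank. Motifs that shift count as bound in vitro and go on to ChIP to test occupancy in cells. All fifteen will be screened with the whole protein.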